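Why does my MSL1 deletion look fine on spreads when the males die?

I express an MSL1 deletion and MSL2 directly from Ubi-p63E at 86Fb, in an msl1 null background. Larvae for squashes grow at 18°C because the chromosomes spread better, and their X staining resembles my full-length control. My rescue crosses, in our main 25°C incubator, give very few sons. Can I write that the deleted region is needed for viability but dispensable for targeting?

Get both readouts at one temperature before you write that. Squash larvae from the 25°C cross and, if possible, score rescue at 18°C too. Include the full-length control with matching copy number each time.

Your interpretation assumes that the stained larvae and the dying males contain equal amounts of protein. However, co-expressed MSL1 and MSL2 can accumulate to higher levels at 18°C with this promoter and site, even though GAL4/UAS experience would suggest a drop. A weak binder may stain convincingly when there is enough of it.

To check, blot male larval salivary glands from each incubator for both proteins, including nontransgenic males and a twofold dilution series. Divide each signal by its loading control, then divide the 18°C value by the 25°C value to get R. Repeat with independent rearings. A confidence interval for log R entirely above zero supports an increase. You need your own estimate because the effect is known from just one female genotype and its size is unsettled.

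If staining stays normal at 25°C while rescue fails, your claim is much stronger.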